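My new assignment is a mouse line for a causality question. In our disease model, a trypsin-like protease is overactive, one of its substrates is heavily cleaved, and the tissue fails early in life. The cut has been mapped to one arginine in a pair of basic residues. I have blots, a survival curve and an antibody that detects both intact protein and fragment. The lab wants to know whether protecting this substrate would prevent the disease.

My instinct is to remove both residues so the enzyme has nowhere to go. But that may buy little protection and leave an animal that behaves like a substrate null. I could not then distinguish failed rescue from damage I had caused.

So I will edit only P1, the arginine immediately before the cut. Glutamine drops the charge and keeps similar bulk. The neighbor stays unless tissue from the disease background still shows substantial cleavage.

What would convince me that the protein works? Cell assays can eliminate a candidate, but normal expression, localization and dimerization cannot clear it. I need homozygotes without the disease mutation alongside wild-type, substrate-null and protease-null mice, with survival, histology and a quantitative test of tissue function. If mine track the substrate null, the allele is unfit for the rescue cross. If they track the protease null, some cleavage is probably needed normally.

The support for this default comes from a single protein, and even one substitution may do harm. I will find out when my line develops defects and score rescue before that age.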